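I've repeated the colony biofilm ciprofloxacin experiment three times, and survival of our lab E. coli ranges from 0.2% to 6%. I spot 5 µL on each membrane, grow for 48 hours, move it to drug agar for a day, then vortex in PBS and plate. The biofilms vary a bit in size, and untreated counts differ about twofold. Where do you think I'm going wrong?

My best bet is that vortexing isn't breaking up the biofilms consistently. A clump gives one colony however many survivors it holds, and treated biofilms can disperse differently from controls. Twofold variation in untreated counts is ordinary and can't by itself explain a thirtyfold range. Look at both suspensions under a microscope. If there are clumps, vortex each membrane in 1 mL PBS with glass beads for two minutes, bath sonicate for five and vortex again, checking that untreated counts don't fall.

Next is the state of the biofilm at transfer. Ciprofloxacin kills starved cells poorly, so modest differences in growth can shift survival considerably. Spot from overnight cultures of the same age adjusted to OD600 0.05, and move the membranes to fresh agar at 24 hours. Drug exposure can also drift, so pour measured 25 mL plates the day before, adding ciprofloxacin from single-use aliquots to agar at 50 °C. Dry them equally and avoid trapping air under the membranes.

The third candidate is drug carryover, which shows up as fewer colonies than expected at the lowest dilutions. Pellet and wash the cells once before diluting. Count plates with 30 to 300 colonies and recount at 48 hours, because survivors often appear late.

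To separate these, run six treated and three untreated membranes from one culture, making duplicate dilution series from each. Disagreement between duplicates points to clumps or pipetting, and disagreement between membranes points to dispersal or agar contact. If everything agrees, the variation is between days, so look at the cultures and drug plates. Also harvest three membranes at transfer and use those as your denominator, since untreated controls keep growing.

If scatter remains, analyse log survival, averaging three membranes per day over four or five days, and compare conditions within each day. A two- to threefold spread is normal for this kind of assay.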